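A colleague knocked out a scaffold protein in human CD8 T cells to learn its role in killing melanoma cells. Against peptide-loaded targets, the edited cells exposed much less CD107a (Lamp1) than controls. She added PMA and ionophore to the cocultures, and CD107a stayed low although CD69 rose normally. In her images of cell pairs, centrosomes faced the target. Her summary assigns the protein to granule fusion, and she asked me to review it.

The assignment is premature. The drugs bypass TCR signalling, but robust degranulation still needs integrin-mediated contact with the target. Cells that cannot grip or pull can give all her results, and photographing pairs overlooks the cells that never attached.

She should measure CD107a and CD69 at 90 minutes with medium, drugs, targets, and both, including LFA-1-blocking antibody at 10 µg/mL and an isotype control. Subtracting the drugs-only signal from the combined signal gives the target's contribution. Losing only that contribution suggests faulty contact. A weaker drugs-only response suggests faulty secretion, provided controls clearly exceed background.

She should also mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, resuspend in 2% paraformaldehyde, and divide double-positive flow events by all T cell events. If contact is implicated, ICAM-1 adhesion and DNA tension probes will separate binding from pulling.

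This reasoning comes mainly from mouse cells, and laboratories' results differ, so she must establish the drugs-only response in her donors. Meanwhile, adhesion, granule delivery and fusion all remain candidates.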